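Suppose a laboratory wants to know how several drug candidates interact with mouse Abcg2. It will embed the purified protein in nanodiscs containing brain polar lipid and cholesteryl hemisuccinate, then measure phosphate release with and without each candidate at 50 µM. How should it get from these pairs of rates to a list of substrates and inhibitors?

Begin with what produces the phosphate. The transporter splits ATP at a basal rate, v₀, with no drug present, and at a rate v with drug. The ratio R = v/v₀ compares two speeds of hydrolysis and contains no term for drug movement. Any cargo carried with slower ATP turnover than the basal cycle will give R < 1, just as an inhibitor does.

Next, both rates depend on the membrane. Human ABCG2 has much higher basal activity in MSP1D1 discs of 4:1 brain polar lipid to cholesteryl hemisuccinate than in liposomes. Its substrate topotecan, at 50 µM, gives R < 1 in those discs and R > 1 in liposomes. The molecular cause is unsettled, and the mouse protein needs checking for the same behavior.

It follows that each rate-lowering candidate should be remeasured in liposomes, with drug-free liposomes supplying v₀. Borrowing the disc denominator could turn stimulation into apparent inhibition.

Finally, supply the missing term by measuring the candidate's liposomal uptake with ATP minus uptake without it. A reproducible excess shows transport, whereas zero in an unvalidated assay cannot exclude it. Assign classes only after both liposome measurements.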